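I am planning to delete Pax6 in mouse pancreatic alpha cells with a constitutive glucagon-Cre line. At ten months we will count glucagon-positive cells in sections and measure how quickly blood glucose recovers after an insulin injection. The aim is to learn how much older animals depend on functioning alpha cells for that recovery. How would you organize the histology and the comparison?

Build the histology around the cells you do not intend to affect, because beta and delta cells also need Pax6. A shared requirement like this causes trouble in the intestine. There, deleting Atoh1 with Defa4-Cre removes Paneth cells, but aging mice go on to lose all small intestinal secretory cells while the colon is spared. Your cross may behave differently, so treat this as a risk to check.

1. Collect mutants and Cre-negative littermates at ten months. Sections from young mice cannot establish what is missing at your endpoint.
2. Stain both groups together for glucagon, insulin, somatostatin and pancreatic polypeptide, and quantify each population in the head and tail of the pancreas.
3. Count endocrine populations in ileum and colon separately, since glucagon drivers can also act in intestinal L cells.

If only alpha cells are affected, interpret the recovery curves as an alpha cell phenotype. If other populations are depleted relative to littermates, name those cells and their locations, and attribute the result to the combined deficiency.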